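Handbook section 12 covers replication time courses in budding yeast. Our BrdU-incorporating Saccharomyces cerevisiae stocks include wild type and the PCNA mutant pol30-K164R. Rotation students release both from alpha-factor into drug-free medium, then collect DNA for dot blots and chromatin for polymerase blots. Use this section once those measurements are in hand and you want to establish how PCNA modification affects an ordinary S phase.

1. Describe any difference between these two strains as an effect of the allele, without suggesting a role for modification. In fission yeast, K164R behaves as a partly defective PCNA. Deleting the ubiquitin ligase Rad18 does not reproduce its slow bulk replication, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce its reduced bound Polε.

2. Add rad18Δ, rad18Δ pol30-K164R and siz1Δ, which lacks our species' K164 SUMO ligase. The single deletions remove modifications while preserving the lysine. Run these controls yourself, because findings differ among laboratories and SUMO is the main PCNA modification in undamaged budding yeast S phase.

3. Score entry and progression separately, since a late start can resemble slow synthesis.

4. Assign each phenotype individually. Credit ubiquitylation only if rad18Δ and K164R share it and the double is no worse. Treat K164R-only defects as allele effects, and study ubiquitylation mainly in rad18Δ. This decision matters most to your conclusion.

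5. Calculate global progress, G, by dividing each dot-blot signal by the signal at completion. This lets you match strains by how much they have replicated.

6. Sequence BrdU immunoprecipitates, because totals can conceal local delays. In roughly 300 bp bins, divide depth-normalised counts by unreplicated input to obtain enrichment, E. Local replication is E × G divided by the bin's fully replicated E.

7. Fit a cumulative normal curve against G for every bin, and compare strains at 0.25, 0.5 and 0.75. The fission yeast expectation is that late regions between origins lag in rad18Δ while early origins do not.

8. Check origin usage in hydroxyurea, since altered firing also shifts timing. Seek corroboration in reduced late-S chromatin PCNA and increased S1-sensitive gaps. Use denaturing extracts to preserve ubiquitylation for blotting.

9. State in your report that single ligase deletions leave redundant or other modifications possible.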